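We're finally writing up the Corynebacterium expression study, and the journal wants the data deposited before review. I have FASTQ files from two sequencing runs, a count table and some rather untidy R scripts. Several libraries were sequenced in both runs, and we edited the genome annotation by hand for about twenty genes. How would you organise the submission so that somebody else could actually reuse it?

I'd submit to GEO, which passes the reads to SRA and provides a reviewer token, and archive the code on Zenodo.

1. Create one sample per library, listing both runs' unmerged, untrimmed FASTQs under it, so nobody mistakes resequencing for replication.
2. Include a sample sheet linking filenames and checksums to condition, biological replicate, run and strandedness.
3. Supply raw counts with matching sample names, stating how runs were combined.
4. Deposit the exact edited GFF or GTF, the genome accession and version, and a list of the edits with reasons.
5. Number the scripts, use relative paths, and add a README and sessionInfo output. Untidy is fine if they run.

Start the upload now, as accessions can take days, and have a colleague reproduce one figure from the deposited files alone.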